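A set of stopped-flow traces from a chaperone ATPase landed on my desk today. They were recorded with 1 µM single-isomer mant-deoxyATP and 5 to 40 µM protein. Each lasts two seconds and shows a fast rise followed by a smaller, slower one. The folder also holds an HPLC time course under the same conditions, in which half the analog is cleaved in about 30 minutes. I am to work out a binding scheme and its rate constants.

Before fitting, I want to know whether anything besides binding and rearrangement contributes to these traces. With enzyme in excess, trouble arises when the analog is cleaved during the recording and its weakly held diphosphate escapes. The resulting dimming can shrink or cancel a conformational rise, and the label then has to be chosen for tight product binding.

Here the cleavage half-time is 30 minutes and the recording ends at two seconds. That works out to less than 0.1% conversion, so there is practically no diphosphate to lose. Its affinity cannot affect these amplitudes, and I have no reason to screen other labels. Both phases also finish long before cleavage, so their position ahead of it is already clear.

I will fit two exponentials, inspect the residuals, and plot each rate against protein concentration. For binding followed by a rearrangement, the fast rate should climb linearly, with slope kon, while the slow rate levels off. If that holds, I will fit all the traces globally to two steps and report the constants for this analog.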